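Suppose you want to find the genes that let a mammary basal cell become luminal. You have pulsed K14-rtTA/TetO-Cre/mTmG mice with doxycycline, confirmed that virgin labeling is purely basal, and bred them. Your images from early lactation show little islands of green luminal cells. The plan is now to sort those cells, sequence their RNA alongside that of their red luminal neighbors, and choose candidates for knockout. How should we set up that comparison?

Before you sequence anything, ask whether those cells ever had basal parents. Pregnancy can switch this driver on in luminal cells without doxycycline, even when virgins look perfect. Your islands are probably leak, so you could be comparing two sets of ordinary luminal cells. Breed the same genotype, never induce it, and collect at matching stage and parity. Count clones per amount of epithelium in each mouse, then subtract the control mean from the induced mean. Do measure it, because the evidence for leak is only qualitative. Without an excess, you have no demonstrated conversion to find genes for.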